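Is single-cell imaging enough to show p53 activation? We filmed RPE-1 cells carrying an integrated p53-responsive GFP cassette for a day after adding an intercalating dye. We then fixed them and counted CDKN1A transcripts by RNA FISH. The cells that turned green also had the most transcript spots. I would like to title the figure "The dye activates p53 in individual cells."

That title needs another experiment. If the dye loosens nucleosomes, it could switch on GFP and CDKN1A in the same cell without p53, so even perfect correlation cannot identify the driver. Image an isogenic p53 knockout beside your current line, giving each vehicle, dye or etoposide. Etoposide breaks DNA without stripping histones and should induce GFP only where p53 is present. Keep your title if deleting p53 eliminates the dye response. Any remaining induction is p53-independent. Not every lab sees this behavior, so let the comparison decide for your dye.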